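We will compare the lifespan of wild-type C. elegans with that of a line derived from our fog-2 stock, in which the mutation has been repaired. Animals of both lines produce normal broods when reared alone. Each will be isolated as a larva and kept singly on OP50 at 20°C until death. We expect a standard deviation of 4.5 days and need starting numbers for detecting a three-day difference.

Planning for only 40–45% retention is warranted for spermless females, which can lose over half to vulval rupture as virgins, or about half to internal hatching after brief mating. Both of our lines make their own sperm and will remain unmated, so the ordinary allowance applies.

We need 16 × (4.5/3)² = 36 deaths per line and, assuming 90% retention, will start 40 animals each. Losses will be censored as usual. Because laboratories report mixed exclusion rates, we will check our assumption by tallying losses by cause in each line.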